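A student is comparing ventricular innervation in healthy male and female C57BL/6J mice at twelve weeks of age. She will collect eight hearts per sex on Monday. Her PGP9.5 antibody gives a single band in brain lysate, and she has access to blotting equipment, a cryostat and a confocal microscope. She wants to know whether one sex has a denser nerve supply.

**1. Most people would first blot ventricular lysate. Why would that fail?**

PGP9.5 is UCHL1, and cardiomyocytes produce most of it in healthy mouse ventricle, as well as the extra that appears after infarction. With nerves contributing perhaps a fifth, a 50% nerve deficit would lower the band just 10%. A small difference in muscle expression could imitate or erase that.

**2. What should she do on Monday?**

She should fix tissue for sections matched in region, depth and orientation, then stain PGP9.5 alongside troponin T and tyrosine hydroxylase. After thresholding against myocytes in each sex, she must count only fiber-shaped profiles outside them. She then divides fiber area by myocardial area, averages per heart, and scales to the reference sex's mean. Myocyte size belongs in the report because bigger cells dilute density.

**3. How can she check her interpretation?**

Her masks should contain no myocytes, and the second nerve marker should agree. The neuronal share is only loosely known. Denervated or cell-specific knockout tissue can test it, whereas brain lysate cannot.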